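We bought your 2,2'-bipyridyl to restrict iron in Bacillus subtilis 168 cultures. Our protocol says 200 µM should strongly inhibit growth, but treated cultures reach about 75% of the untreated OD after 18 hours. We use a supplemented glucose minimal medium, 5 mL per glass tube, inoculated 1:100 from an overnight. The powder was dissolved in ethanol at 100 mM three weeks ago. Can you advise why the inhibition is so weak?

The likeliest cause is too much iron in your medium, since many Bacillus recipes include iron salts or ferric ammonium citrate. Omit these and any yeast extract, and use plastic or acid-washed tubes.

Your overnight also carries iron over, so preculture without added iron and wash the cells twice. Read OD hourly through exponential growth too, because inhibited cultures can catch up by 18 hours.

To check, compare 0, 100, 200, 400 and 800 µM bipyridyl in your current and low-iron media, with matched ethanol. Include 200 µM plus 100 µM fresh ferrous sulfate, which should restore growth.

Your stock should be fine if kept tightly capped, cold and dark. A drop should turn dilute ferrous sulfate red immediately. If it doesn't, remake it, and send us the lot number if that also fails.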